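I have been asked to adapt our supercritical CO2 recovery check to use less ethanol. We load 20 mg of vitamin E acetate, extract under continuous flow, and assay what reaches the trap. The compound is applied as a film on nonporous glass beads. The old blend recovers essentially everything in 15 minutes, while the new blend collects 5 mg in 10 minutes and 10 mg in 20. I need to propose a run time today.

Could extra time fail me here? With plant material, a weaker fluid sometimes plateaus at a lower yield, possibly because the tissue holds solute back, although the evidence is mixed. My sample is a known amount of soluble compound on plain glass, with no tissue to retain it. Fresh fluid should keep dissolving the film until it is gone, so the ordinary rate calculation applies. At 0.5 mg/min, 20 mg needs about 40 minutes. I will allow 55 for the tail and confirm recovery against the loaded mass.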